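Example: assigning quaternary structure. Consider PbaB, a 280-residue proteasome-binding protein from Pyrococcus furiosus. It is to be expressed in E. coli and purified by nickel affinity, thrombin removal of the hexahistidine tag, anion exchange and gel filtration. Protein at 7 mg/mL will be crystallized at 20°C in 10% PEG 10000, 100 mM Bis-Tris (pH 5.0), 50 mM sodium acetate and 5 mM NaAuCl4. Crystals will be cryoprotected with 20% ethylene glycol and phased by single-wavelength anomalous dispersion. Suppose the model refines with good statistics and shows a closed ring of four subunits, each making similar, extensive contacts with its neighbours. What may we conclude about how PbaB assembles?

I first want to know whether the crystal could have built this ring. A 280-residue subunit weighs roughly 31 kDa, so 7 mg/mL is about 0.2 mM, rising to roughly 20 mM within a crystal. That certainly favours weak contacts. But packing contacts usually bury only a few hundred square ångströms each and tend to differ from neighbour to neighbour, whereas assembly interfaces often bury around a thousand or more. Here an extensive contact repeats four times and closes on itself, so every subunit is held on both sides. Packing alone is an unlikely source for that arrangement.

Next I consider the solution conditions. At 5 mM, gold outnumbers subunits about twenty to one, enough to occupy accessible cysteine, methionine or histidine sites and perhaps bridge some neighbours. Yet a bridge involves only a few side chains and would hardly create four broad, complementary protein surfaces. Any ordered bridging gold would also stand out in the anomalous map used for phasing. Similarly, pH 5 will protonate histidines and a minority of carboxylates, which could adjust an interface's strength but is unlikely to invent one.

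Could the ring have formed during cryoprotection? A soak lasting seconds to minutes in 20% ethylene glycol could not plausibly reorganise the subunits of such a stable protein while leaving a well-diffracting lattice intact.

I conclude that PbaB assembles on its own into a ring-shaped homotetramer of roughly 125 kDa, with approximately fourfold symmetry, and that this is very likely its solution form too. The gel filtration already in the purification offers a rough check, and light scattering or sedimentation at neutral pH without gold would confirm the mass. The structure alone does not establish how that tetramer engages the proteasome.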